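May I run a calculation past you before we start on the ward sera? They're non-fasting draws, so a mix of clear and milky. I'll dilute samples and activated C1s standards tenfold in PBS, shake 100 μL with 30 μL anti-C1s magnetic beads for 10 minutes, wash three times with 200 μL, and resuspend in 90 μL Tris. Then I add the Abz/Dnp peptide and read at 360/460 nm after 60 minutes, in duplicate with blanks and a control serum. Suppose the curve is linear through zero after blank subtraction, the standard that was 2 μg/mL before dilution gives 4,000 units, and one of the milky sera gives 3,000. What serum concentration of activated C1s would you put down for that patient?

I'd put down 1.5 μg/mL of activated C1s.

The curve is linear through zero, so with both readings blank-subtracted, the patient has 3,000/4,000 of the standard's concentration, and three quarters of 2 μg/mL is 1.5 μg/mL. Do we need to multiply by ten? No, because the standard went through the same dilution and you've quoted its concentration beforehand. Both wells would correspond to a tenth of their starting values, 0.15 and 0.2 μg/mL at the capture step, so the factor cancels, as do the bead and resuspension volumes.

The milkiness makes me pause, since fat particles scatter light and could distort a fluorescence reading at these wavelengths. For that to happen, though, they would have to be in the well when you read it. You start with only 10 μL of actual serum, hold the C1s on the beads, and wash three times before the peptide goes in. If, as a rough guess, 5 to 10 μL stays behind at each 200 μL wash, that dilutes the remaining liquid about twenty- to fortyfold each time, or roughly ten-thousandfold or more overall. Even a very milky sample would contribute negligible turbidity after that, and free bilirubin or haemoglobin would wash away in the same manner.

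Could the fat get in the way earlier, during capture? It would have to mask the C1s or substantially coat the antibody. C1s is a soluble protein in the aqueous phase, and the serum is already diluted tenfold and being shaken, so I wouldn't expect an appreciable loss there. The beads themselves scatter light, but the standards contain the same amount, so the curve accounts for that.

You can calculate the milky sera just as you do the clear ones, and this patient goes down as 1.5 μg/mL.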